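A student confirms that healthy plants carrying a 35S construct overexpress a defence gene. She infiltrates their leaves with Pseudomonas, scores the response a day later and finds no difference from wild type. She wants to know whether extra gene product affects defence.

**1. Where do her numbers come from?**
Expression came from healthy leaves and the phenotype from infected ones, where 35S output may fall, hold or rise. Native induction can also erase the transcript advantage.

**2. Can she predict the change?**
No. Labs differ for unknown reasons, so she must check her construct.

**3. What should she measure?**
She should assay total transcript and protein in infiltrated leaves at scoring time, using infection-stable references. Infected transgenic divided by infected wild type gives overexpression. Dividing by mock transgenic instead gives retention.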